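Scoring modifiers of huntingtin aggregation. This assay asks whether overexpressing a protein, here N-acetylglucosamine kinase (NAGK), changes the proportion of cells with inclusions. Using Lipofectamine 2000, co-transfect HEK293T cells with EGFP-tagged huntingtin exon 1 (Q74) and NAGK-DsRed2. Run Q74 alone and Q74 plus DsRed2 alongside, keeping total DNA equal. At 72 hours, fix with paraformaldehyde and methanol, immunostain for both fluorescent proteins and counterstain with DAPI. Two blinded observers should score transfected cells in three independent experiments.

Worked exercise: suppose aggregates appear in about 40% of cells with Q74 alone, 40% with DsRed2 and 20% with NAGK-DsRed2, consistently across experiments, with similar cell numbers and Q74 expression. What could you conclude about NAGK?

You could conclude that overexpressed NAGK roughly halves the proportion of transfected HEK293T cells with Q74 inclusions at 72 hours. A fluorescent partner could conceivably affect aggregation itself, but DsRed2 alone leaves the frequency at 40%, so the tag does not account for the fall to 20%. Equal total DNA and similar Q74 expression argue against there simply being less huntingtin to aggregate, while similar cell numbers argue against selective loss of inclusion-bearing cells. Blinded scoring and agreement across three experiments make observer bias or chance unlikely. NAGK therefore acts as a suppressor of inclusions in this assay, and whether it prevents their formation or speeds their clearance is the next question.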